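When we call a marker specific, we mean that nothing else we examined had it. Change the conditions, and something else may. Pink root nodules normally signal symbiotic bacteria, but give chickpeas cytokinin and uninfected growths can turn pink as well. Nobody knows the pigment, and counting by color exaggerates infection.

Even a combination can fail. In mouse marrow grown with the factor FLT3L, the surface markers for one dendritic cell type also select precursors. These swallow antigen avidly, so the dendritic cells seem hungrier than they are. Both tallies include strangers.

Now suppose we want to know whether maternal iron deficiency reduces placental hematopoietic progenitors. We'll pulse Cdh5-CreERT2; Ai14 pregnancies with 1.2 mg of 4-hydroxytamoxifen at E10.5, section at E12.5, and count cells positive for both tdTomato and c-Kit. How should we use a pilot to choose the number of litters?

Our two colors are a selection rule, like the dendritic panel, and our strangers are sinusoidal trophoblast giant cells. They express c-Kit strongly and are labeled, probably because they express Cdh5. The pilot's mean would be inflated, and its variance would partly describe trophoblast.

So learn the pattern. Giant cells and MCT1-positive syncytiotrophoblast I are red beside maternal blood. MCT4-positive layer II is unlabeled. Most fetal endothelium is red, as are only about 70% of progenitors, so our rule also misses real ones. Count cells with c-Kit and nuclear RUNX inside CD34-lined fetal vessels, whatever their color. Then calculate sample size from the variation in those counts between litters.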